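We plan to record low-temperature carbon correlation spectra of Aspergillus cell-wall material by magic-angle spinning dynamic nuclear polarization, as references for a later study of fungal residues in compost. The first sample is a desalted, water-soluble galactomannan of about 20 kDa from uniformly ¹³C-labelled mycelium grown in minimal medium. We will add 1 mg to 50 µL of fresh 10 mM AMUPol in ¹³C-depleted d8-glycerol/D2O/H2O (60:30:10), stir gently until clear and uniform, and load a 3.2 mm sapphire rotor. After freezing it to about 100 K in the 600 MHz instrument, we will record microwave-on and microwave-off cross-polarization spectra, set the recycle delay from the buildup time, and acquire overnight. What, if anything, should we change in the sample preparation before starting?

The sample is a small amount of labelled polysaccharide in a large amount of glycerol, and cross-polarization will show any carbon-13 within reach of polarized protons. Glycerol resonates near 63 and 73 ppm, directly among the sugar signals, so the matrix is the first thing I would weigh.

One milligram of labelled galactomannan contains about 36 micromoles of carbon-13. Roughly 30 microlitres of glycerol contains about 1.2 millimoles of carbon, which at natural abundance would contribute some 13 micromoles of carbon-13. That would matter, but the specified glycerol is depleted, which should bring it down to around a micromole or less. Those isolated nuclei will also give almost no carbon correlation cross-peaks. The sapphire adds no carbon, and minimal medium avoids the mannan that yeast extract could introduce.

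Next I consider what could hide the signal. AMUPol will bleach nearby nuclei, but 10 mM is a reasonable compromise, and I see no strong reason for it to concentrate on a largely neutral sugar chain. Reducing agents in whole cells could destroy the radical, whereas a desalted polysaccharide should carry few of them. Desalting also removes most free paramagnetic ions.

Insoluble walls might need prolonged mixing to bring the radical close, but this polymer dissolves, and at 20 mg/mL it should stay dispersed in a mixture that readily forms a glass. Its own protons add only modestly to those of the solvent. Freezing will trap many conformations and broaden the lines, which may limit how well the linkages are resolved. That is inherent to a flexible polymer at 100 K, and changing the recipe is unlikely to cure it.

I would change nothing in the preparation and load the clear solution as planned. The microwave-on and microwave-off comparison already scheduled is a sufficient check of enhancement before committing the night, with the recycle delay at about 1.3 times the buildup time. I am quite confident this will give strong correlations dominated by galactomannan, though less sure how finely they will be resolved.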